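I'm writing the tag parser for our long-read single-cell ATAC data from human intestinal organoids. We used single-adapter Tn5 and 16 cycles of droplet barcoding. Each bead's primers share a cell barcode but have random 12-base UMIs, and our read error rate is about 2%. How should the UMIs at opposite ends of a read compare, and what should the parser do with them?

They should usually be copies of each other, in something like four reads out of five. A random-draw calculation misses this because the ends are not independent. The likely explanation is that a strand's complementary adapters anneal and its bare 3′ end copies the tag at its 5′ end. Differing UMIs appear when another primer tags the opposite end.

Have the parser reverse-complement one tag, cross-correct the cell barcodes and divert irreconcilable pairs. Then compute UMI edit distances. You should see a spike at zero with a shoulder, plus a smaller mound near 7–8. Cut between them, checking that few pairs pass after you shuffle UMIs within cells. Avoid testing for equality, because only 0.98^24, or about 62%, of true copies will read identically.

For matches, output a quality-weighted consensus UMI. Filtering them out would waste about half your usable data. Pass unmatched and single-barcode reads through without merging UMIs, and deduplicate everything by cell barcode and insertion coordinates.

The expected split is known from only one platform, so have the parser print yours. If matches are rare, debug tag orientation and extraction first.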